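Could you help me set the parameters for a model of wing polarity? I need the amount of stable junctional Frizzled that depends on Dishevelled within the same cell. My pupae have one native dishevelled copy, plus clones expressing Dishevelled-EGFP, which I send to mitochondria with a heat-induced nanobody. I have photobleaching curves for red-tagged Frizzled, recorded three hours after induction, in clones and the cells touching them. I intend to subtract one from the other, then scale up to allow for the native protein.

Remeasure immediately after induction, against a distant reference, and drop the scaling. Trapping the tagged scaffold can also disable complexes containing native Dishevelled, so the fraction tagged does not give the fraction of function lost. Touching cells may be disrupted too, which shrinks your difference, and by three hours the junctions may have reorganized.

1. Fix wings as induction ends and hourly afterward. Stain for Prickle, whose release can fade within an hour, and check whether any Dishevelled remains junctional.
2. Measure cytoplasmic Prickle in equal circles clear of membranes, moving outward one cell at a time. Keep proximal and distal profiles separate, since spread is expected distally. Take your reference where the earliest profile reaches baseline.
3. Bleach Frizzled in clones and at that reference distance, starting straight after induction. Calculate stable amount = prebleach intensity × (1 − normalized recovery plateau), and average per wing.
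4. Repeat with the fusion in a null background, and include heat-only and nanobody-only controls.

Fit the early null-background loss, and let the model couple neighboring cells. The mechanism of spread is unsettled, so test any coupling against your spatial profiles.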